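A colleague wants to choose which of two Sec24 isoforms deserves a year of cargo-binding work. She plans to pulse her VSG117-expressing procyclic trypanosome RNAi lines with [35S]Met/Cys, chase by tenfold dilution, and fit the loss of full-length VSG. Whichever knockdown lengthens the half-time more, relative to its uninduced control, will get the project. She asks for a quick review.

She should add cycloheximide to every culture, induced or not, as the chase starts. Otherwise labeled VSG in these lines swells for about half an hour, hiding early loss and inflating the half-times behind her ranking. Are ribosomes still using label after dilution? My best guess is that they are. The drug removes the masking, and she can confirm a dose in the 10–100 µg/mL range by checking that early cell-plus-medium totals do not increase. She should choose her isoform only from the drug-containing chases.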